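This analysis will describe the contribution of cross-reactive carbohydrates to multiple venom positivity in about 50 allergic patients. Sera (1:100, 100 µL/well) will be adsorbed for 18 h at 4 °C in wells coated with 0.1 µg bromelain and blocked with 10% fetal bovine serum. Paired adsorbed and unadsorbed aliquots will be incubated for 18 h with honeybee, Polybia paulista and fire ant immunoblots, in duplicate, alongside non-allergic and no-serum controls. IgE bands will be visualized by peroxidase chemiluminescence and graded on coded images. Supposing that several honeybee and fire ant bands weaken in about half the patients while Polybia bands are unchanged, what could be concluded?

Bromelain carries an N-glycan with core α1,3-fucose, a determinant shared by many insect venom glycoproteins. Immobilized bromelain removes IgE against this structure while leaving IgE against venom peptide epitopes in solution. Overnight adsorption could also lose IgE nonspecifically, but that would weaken Polybia bands too. Their stability in the same sera argues against general loss.

Selective weakening will therefore be read as evidence that cross-reactive carbohydrate determinants contribute to honeybee and fire ant reactivity in about half the patients, explaining part of their multiple positivity. Unchanged Polybia bands will indicate recognition independent of bromelain-type glycans, consistent with protein epitopes.

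Bands that disappear will be classed as predominantly carbohydrate-dependent, and those that only fade as having a carbohydrate contribution. Persistent bands on several venoms will be considered compatible with either separate sensitizations or cross-reactivity between homologous proteins. We will report the proportion of patients affected for each venom and how many remain multiply positive after adsorption, with clinical relevance judged against sting history.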